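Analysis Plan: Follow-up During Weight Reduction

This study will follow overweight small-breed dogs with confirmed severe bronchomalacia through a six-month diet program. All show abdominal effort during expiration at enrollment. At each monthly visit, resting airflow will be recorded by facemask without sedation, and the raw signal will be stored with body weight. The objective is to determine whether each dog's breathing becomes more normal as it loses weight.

Flow-volume scooping is the conventional outcome, but it can miss a slow terminal phase that dominates expiratory time while carrying little air. We will therefore measure five to ten steady, leak-free breaths on time axes, each ending at sustained inspiration. Flow-time plots will give the proportion of expiration remaining after flow declines below 25% of peak. Plots of volume left to exhale will give 100 × area / (tidal volume × expiratory time). A falling median proportion and rising median area will suggest improvement. Neither is validated for monitoring, so we will check changes against blinded clinical assessments.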